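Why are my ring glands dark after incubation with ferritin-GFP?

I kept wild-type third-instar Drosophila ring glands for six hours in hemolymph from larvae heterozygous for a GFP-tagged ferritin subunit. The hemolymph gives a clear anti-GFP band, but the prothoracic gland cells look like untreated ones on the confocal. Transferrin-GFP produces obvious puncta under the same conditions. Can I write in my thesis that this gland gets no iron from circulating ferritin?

Best answer: Your result is inconclusive. Divide tags per carrier by iron atoms per carrier. Fly transferrin gives about one, whereas a ferritin cage with a few tags and thousands of atoms gives about 0.001. The same iron supply could look a thousand times dimmer. GFP might also block receptor binding, which antibody amplification cannot fix. Neither explanation is proven.

Ask whether ferritin can feed a starving gland, since wild-type glands have nothing to rescue.

1. Knock down AGBE in the gland. It becomes functionally iron-starved and accumulates red-fluorescing heme precursors, but traffics vesicles normally.
2. Culture brain-ring gland complexes for 24–48 hours in Schneider's medium with hemolymph from iron-fed or chelator-fed untagged donors.
3. Run medium alone, ferric ammonium citrate, and hemolymph from validated transferrin-1 knockdowns alongside.
4. Look for red fluorescence under ultraviolet light and Alas transcript to fall below the medium-only level.

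Ferritin is implicated if rescue needs iron-fed donors, persists without transferrin, and is not matched by free iron. That remains indirect evidence and does not prove uptake by healthy glands.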